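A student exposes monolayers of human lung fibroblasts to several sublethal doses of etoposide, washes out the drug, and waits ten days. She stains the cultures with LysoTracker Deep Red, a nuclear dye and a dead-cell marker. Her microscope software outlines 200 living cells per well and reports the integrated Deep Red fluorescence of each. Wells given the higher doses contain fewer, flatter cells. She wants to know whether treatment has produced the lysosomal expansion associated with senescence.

**Question 1. When can a drug that induces senescence make Deep Red fluorescence fall with dose?**

This happens when the signal is totaled over a live spheroid after a few days of treatment. The dye marks the living outer layers, so the total follows viable tissue, much as ATP does. An arrested spheroid is smaller than its control, and that outweighs any slight brightening.

**Question 2. Do the student's sparser wells create that problem?**

They do not, because each of her values belongs to one living cell. A well can hold half as many cells without that loss entering the measurement. She can interpret the dye in the usual way and expect more signal per cell at doses that induce senescence.

**Question 3. How should she analyze the images?**

She should subtract background, take the median cell value in each well, divide by the vehicle value, and plot replicate wells against dose. A rise would support an enlarged acidic compartment. Because other stresses also cause this, she should confirm senescence with markers such as lamin B1 loss and absent EdU incorporation.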